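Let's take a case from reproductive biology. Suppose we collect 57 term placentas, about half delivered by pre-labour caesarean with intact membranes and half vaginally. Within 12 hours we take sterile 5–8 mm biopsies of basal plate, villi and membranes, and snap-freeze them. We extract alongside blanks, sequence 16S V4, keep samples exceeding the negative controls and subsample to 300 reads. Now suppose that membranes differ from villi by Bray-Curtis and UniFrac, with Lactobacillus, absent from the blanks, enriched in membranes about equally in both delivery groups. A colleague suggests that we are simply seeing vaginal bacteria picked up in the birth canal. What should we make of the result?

My colleague's mechanism is reasonable, since membranes are the exposed surface, Lactobacillus dominates many vaginal communities, and a little transfer could swamp such a sparse signal. Extraction blanks would never see it. But it predicts much stronger enrichment after vaginal delivery. About half these placentas never entered the birth canal and had intact membranes until surgery, yet they show about the same enrichment. To rescue the explanation, I would need a separate theatre contaminant that happened to supply the same genus to the same site in similar proportions, which seems unlikely.

I also wonder whether reagent background really cancels between tissues. Blanks lack carrier DNA, and tissues with different bacterial loads will show different proportions of the same contaminants. That could contribute to the Bray-Curtis and UniFrac separation. However, a reagent contaminant should be most prominent wherever template is scarcest and ought to appear in some blanks. It is a poor explanation for Lactobacillus being absent from blanks and favouring membranes in both groups. Likewise, 300 reads will miss rare taxa but can resolve a substantial shift in a common one.

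I would therefore accept the membrane-versus-villus difference and tell my colleague that birth canal pickup does not explain it. The likeliest reading is that Lactobacillus DNA was associated with the membranes before delivery, possibly having ascended from the cervix during pregnancy. That is a finding about the relative abundance of bacterial DNA, and it does not by itself establish living colonies or a resident community in the villi.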